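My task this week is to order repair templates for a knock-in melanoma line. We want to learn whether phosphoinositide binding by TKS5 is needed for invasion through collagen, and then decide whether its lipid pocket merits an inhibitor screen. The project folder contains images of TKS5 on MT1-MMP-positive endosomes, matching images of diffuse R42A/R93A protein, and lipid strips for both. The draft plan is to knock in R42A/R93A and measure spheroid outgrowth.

A diffuse mutant reflects every interaction it has lost, and this one has lost two. R42A removes detectable lipid binding while largely sparing MT1-MMP association and endosomal recruitment. R93A does roughly the reverse. Poor invasion by the double knock-in could therefore send us screening against the wrong function.

I will plan separate lines, with R42A addressing our lipid question. Before ordering, I will check both single mutants for lipid binding and MT1-MMP co-immunoprecipitation, as full-length protein and isolated PX domain. I will also measure intensity in segmented endosomes at matched TKS5 and MT1-MMP levels.

For independent support, I will image wild type during 15 minutes in 6 µM SAR405 to deplete PI3P, and test tailless MT1-MMP in a knockout background.

The residue assignments rest mainly on cells overexpressing MT1-MMP, so I must recheck recruitment in our edited lines. R42A could also affect invasion through invadopodia, where TKS5 uses another lipid, so I will image those too. The screening decision should rest on the validated R42A line.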